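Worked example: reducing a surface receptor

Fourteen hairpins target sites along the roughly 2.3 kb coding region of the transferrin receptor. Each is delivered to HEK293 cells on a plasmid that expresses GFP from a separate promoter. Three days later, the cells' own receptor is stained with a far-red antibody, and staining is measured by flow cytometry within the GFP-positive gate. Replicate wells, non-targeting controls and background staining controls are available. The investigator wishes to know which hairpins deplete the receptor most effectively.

The interpretation of a fluorescence screen depends on which RNA produces the measured signal. If that RNA is an artificial transcript with a couple of kilobases of target appended to GFP, silencing may appear too low, especially toward the distant end. Hairpins are then better judged on individual constructs holding some 400–650 bp apiece.

In this experiment, the antibody detects protein made from the cell's own mRNA. GFP carries no target sequence and simply identifies cells that received a plasmid. There is no junction between GFP and target, and the reporter effect gives no reason to expect a handicap for distal sites in an endogenous transcript. A direct comparison is appropriate.

Use one GFP gate throughout, and subtract background from each sample's antibody intensity. If S is the corrected intensity for a candidate and S₀ is that for the non-targeting control, percentage depletion equals 100 × (1 − S/S₀). Average the replicates and order the hairpins by depletion, without adjusting for position. Regard differences within replicate scatter as ties, and carry at least two strong, independent hairpins forward.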